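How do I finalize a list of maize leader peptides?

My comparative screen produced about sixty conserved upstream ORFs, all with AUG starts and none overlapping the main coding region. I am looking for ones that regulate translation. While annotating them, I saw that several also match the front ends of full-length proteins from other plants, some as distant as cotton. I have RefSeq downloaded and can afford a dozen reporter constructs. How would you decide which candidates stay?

Most people would first strike out every uORF that is joined to the main protein in distant species. That removes real regulators along with annotation errors. Even the well-established S-adenosylmethionine decarboxylase uORF appears fused in up to roughly a quarter of its homologous transcripts across flowering plants. Such genes can produce both kinds of splice variant, so you need a proportion and a benchmark.

To get the proportion, query RefSeq transcripts with each uORF using tBLASTx. Short sequences need a generous E-value limit, up to 2000. Accept only transcripts that also have an in-frame main ORF match, at E below 0.1, in their largest ORF. Let F be the number whose uORF match is inside that largest ORF in any frame, and S be the rest. Calculate F / (F + S), provided F + S is at least ten.

For the benchmark, run known regulators before your own candidates. In plants, setting aside scores of 0.3 and higher should spare the known peptide-dependent families, but verify that with your download. Nobody has error rates for this threshold, and the case for regulators close to it depends on one family.

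For whatever remains, require the same peptide region in three or more taxonomic orders, and look for median pairwise Ka/Ks below 0.5 with one representative per order. Protein fragments can pass this too. Then review protein entries and splice annotations. Tolerate fusions in a few species, and mark widespread ones as ambiguous. You can leave those out of a strict catalogue, but let them compete for your constructs. A score just under 0.3 cannot tell you which explanation is right.

Each test needs a native leader and a version with the conserved region frameshifted, back in frame before the stop. Express activity relative to a co-transfected control, then divide by normalized reporter mRNA. More translation from the mutant points to sequence-dependent repression. Equal translation settles nothing, as the trigger may be missing.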